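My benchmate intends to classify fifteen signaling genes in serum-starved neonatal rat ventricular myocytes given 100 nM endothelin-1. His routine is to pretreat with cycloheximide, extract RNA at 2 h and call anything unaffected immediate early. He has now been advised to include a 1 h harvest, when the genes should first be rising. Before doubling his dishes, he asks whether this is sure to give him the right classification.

The extra harvest does reveal inhibition that his routine misses, and he should add it. In this preparation, some transcripts lose 20–80% of their induction to cycloheximide at 1 h and show no clear loss an hour later. Others remain inhibited, and calls based on resistance at first rise stand.

What the harvest cannot settle is why a particular gene recovers. That gene may require new protein and later be pushed up by drug-activated kinases such as JNK and p38, or it may be immediate early and slowed by side effects. He will see the disagreement in either case.

He should run untreated, endothelin-only, cycloheximide-only and combined dishes at each time, in three independent replicates, giving 20 μM drug 10 minutes before endothelin. Any gene that the drug alone induces over twice as strongly as endothelin counts as immediate early straight away. The others earn that name by staying below 20% inhibition at both times. Those partly inhibited at 1 h should go in his table as probable second phase, however normal they look at 2 h.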